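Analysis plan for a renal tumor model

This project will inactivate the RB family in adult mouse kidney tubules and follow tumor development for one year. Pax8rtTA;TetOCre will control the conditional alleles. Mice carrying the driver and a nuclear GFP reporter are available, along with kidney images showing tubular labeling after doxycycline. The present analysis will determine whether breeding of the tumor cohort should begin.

The customary analysis compares induced and uninduced labeling in the kidney and other Pax8-expressing organs. It can approve an unusable model, because this driver also recombines in thymic epithelium without doxycycline, even when a target such as the oviduct shows no leak. RB family loss there releases E2F, raises Foxn1, and drives overgrowth that can kill within a couple of months. Because the leak has little independent confirmation, we will measure it in our colony.

Tissues. We will combine sites of promoter expression, reported leak, and likely harm from RB loss. The panel will comprise kidney, thyroid, liver, female reproductive tract, thymus, and pituitary, the last because Rb1 loss predisposes mice to pituitary tumors.

Groups. Six reporter mice will drink 2 mg/mL doxycycline for two weeks. Six others, matched for age and sex, will never receive it. Both groups will supply the full panel.

Primary safety measure. We will co-stain thymic sections for EpCAM and calculate, for each mouse, cells positive for both GFP and EpCAM divided by all EpCAM-positive cells. Whole-organ fluorescence will not be used, because thymocytes greatly outnumber epithelium. No decision will be made without values from never-treated thymi.

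Interpretation. Organs will not be pooled. Labeling without treatment will count as leak, and additional labeling outside the kidney after treatment will count as induced off-target activity. Tight control in the kidney will not offset either finding.

Follow-up. Labeling in thymus or another vulnerable organ will trigger a pilot of the tumor genotype, with and without induction, because reporters cannot reveal consequences. We will monitor breathing and compare organ weights and histology with Cre-negative littermates through one year or an earlier humane endpoint.

Decision. Breeding will proceed if off-target disease does not compromise follow-up. Otherwise, we will restrict the project to early lesions or validate another renal driver. Dose reduction will not be considered a remedy for drug-independent recombination.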